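# Narrowing a random-tone masker can raise thresholds by about 20 dB

When listeners detect a pulsed tone among a few tones redrawn every burst, thresholds average about 20 dB higher with a three-octave masker around the signal than with a six-octave one, despite the same masker-free protected band. Expect roughly as much masking as from tones within a third of an octave of the signal. Listeners also tend to differ less with narrow maskers.

A simple density forecast, 10 log10(old width / new width) with widths in octaves excluding the protected band, gives only about 4 dB. Staircases set from it can start below threshold, so allow 20 dB, and possibly more with co-located sources.

This isn't a like-for-like comparison, because listeners, practice and tone density vary along with range and could contribute. The cause is unknown. Listeners may lose the ability to hear the signal separately, or tones falling more often beside the protected band may mask more than their average energy suggests.

Spatial release can change too. For a low-frequency signal with staggered onsets, expect a wide separation to give a few decibels with a broadband masker, which leaves most listeners little masking to escape, and about 30 dB with a narrow one. For a high-frequency signal, expect little average release with a narrow masker despite strong masking.

Before comparing ranges or reusing a broadband baseline, interleave quiet, broadband, narrow and density-matched broadband conditions in a few listeners with co-located sources, allowing for density matching's higher total level. Drop the allowance only if the gap vanishes without density matching; if matching closes it, control the tones near the signal.

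1. As a first estimate of the narrow, co-located threshold, try a masker with the same tone count, level and timing, within a third of an octave of the signal. Start staircases above that threshold.
2. Interleave ranges in the same listeners, and express thresholds relative to each listener's threshold in quiet.
3. Compute release as co-located minus separated threshold within each range.
4. Check individuals for floor effects before interpreting a small release.

The 20-dB figure applies to young, normal-hearing adults in free field, with four masker tones at 45 dB SPL each, a ±1/3-octave protected band, and 0.2–14 kHz narrowed to 0.2–1.5 kHz (600-Hz signal) or 1.5–12 kHz (4000-Hz signal). Check before relying on it with other counts, levels or protected bands, or with headphones, noise or speech. Bench experience is that bands far from the signal barely mask, so they need no allowance.

By default, give each range its own baseline and leave room for a 20-dB rise when narrowing the masker around the signal.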